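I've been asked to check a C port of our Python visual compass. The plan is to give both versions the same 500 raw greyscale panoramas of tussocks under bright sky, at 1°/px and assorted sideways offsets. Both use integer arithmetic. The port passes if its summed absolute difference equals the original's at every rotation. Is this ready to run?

Raw pixels with a bright sky make me pause. A summed score can be ruled by its largest contrasts, and here that probably means aligning nearby silhouettes, which move most with displacement. If I were ranking encodings, this would flatter edges and wavelets, which blank uniform sky for free, and I'd need zeroed-sky pixels as the baseline.

But that distortion requires two methods that treat the sky differently, and a claim that one navigates better. I have one algorithm written twice. The sky may well spoil some headings, but a correct port will get them wrong in exactly the same way, and any disagreement in the sums still points to the code.

So it's ready. I'll leave the panoramas as they are, run all 500 through both versions, and pass the port if all 360 sums agree for every image.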